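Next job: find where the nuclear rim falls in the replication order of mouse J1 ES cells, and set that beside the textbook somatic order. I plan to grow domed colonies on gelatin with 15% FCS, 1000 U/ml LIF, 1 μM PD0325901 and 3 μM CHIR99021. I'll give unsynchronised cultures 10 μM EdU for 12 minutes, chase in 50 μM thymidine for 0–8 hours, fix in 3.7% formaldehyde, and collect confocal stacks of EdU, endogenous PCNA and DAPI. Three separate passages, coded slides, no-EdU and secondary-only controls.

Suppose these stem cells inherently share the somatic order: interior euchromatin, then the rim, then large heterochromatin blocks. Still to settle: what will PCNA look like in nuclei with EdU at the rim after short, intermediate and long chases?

EdU is phosphorylated and incorporated at forks active during the pulse. Residual nucleotide labels only briefly once thymidine is added, and rim chromatin stays largely in place until mitosis. EdU therefore records where replication was, while PCNA shows where it is at fixation. Thymidine could stall the intervening progression, but blocks typically use about 2 mM, forty times this dose, so any slowing should be modest.

The inhibitors or compact growth could alter replication timing. Changing the prediction, however, would require whole compartments to swap places, whereas shifts at individual loci or in phase lengths are much more plausible. Neither is a good reason to expect a reversed order.

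At fixation, formaldehyde retains soluble PCNA along with the fork-bound pool, and some antibodies, notably PC10, detect replication foci poorly without a methanol step. Including that step and confirming overlap with EdU at zero chase handles this staining detail.

Given the somatic order, nuclei with rim EdU were in mid S phase during the pulse. After short chases, roughly 0–1 hour, PCNA should also lie at the rim, first coinciding with EdU and then sitting beside it. After intermediate chases, roughly 2–4 hours, it should increasingly occupy a few large, DAPI-bright heterochromatin blocks while EdU remains peripheral. After long chases, roughly 6–8 hours, most of these cells should have left S phase and show diffuse PCNA, with some in mitosis or already divided. Because G1 is short in ES cells, a few daughters carrying half the EdU may show fine interior PCNA foci, which belong to the next S phase.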